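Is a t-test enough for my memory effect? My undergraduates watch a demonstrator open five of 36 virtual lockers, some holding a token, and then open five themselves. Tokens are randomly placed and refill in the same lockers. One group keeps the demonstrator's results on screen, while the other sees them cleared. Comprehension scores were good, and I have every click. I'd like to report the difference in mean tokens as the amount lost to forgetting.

A t-test can detect a gap, but you need individual strategies to interpret it. Clearing the screen can push some people, even high scorers on comprehension, into reopening all five lockers, empties too. That lowers the mean without a single location being forgotten. Take the trials whose demonstration included an empty locker, and label anyone who reopened the identical set on half or more. Are they commoner in the cleared group? Does omitting them remove most of the gap? If so, report both estimates descriptively, and test their recall of the contents before claiming forgetting.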